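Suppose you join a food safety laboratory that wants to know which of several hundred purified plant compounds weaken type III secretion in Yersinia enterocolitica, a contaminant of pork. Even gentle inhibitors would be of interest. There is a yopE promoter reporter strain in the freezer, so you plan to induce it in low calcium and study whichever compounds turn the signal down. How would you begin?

Begin by asking why a promoter should notice a secretion inhibitor at all. The likely link is feedback from export to transcription, and that link may engage only when roughly 70% or more of export is lost, or only when certain steps are blocked.

Here is what we know. In the related species Y. pseudotuberculosis, a compound called C3 takes away 30–50% of secretion, and a yopH reporter misses it. For your species and promoter the question is open, so you test it.

Set up three treatments: DMSO, the strong inhibitor compound 4 at 50 µM, and C3. Their CAS numbers are 138323-28-1 for compound 4 and 443329-02-0 for C3. Start C3 at 50 µM and adjust until secretion falls by 30–50%. From each low-calcium culture, measure both the reporter and secreted effector, and correct for density. Do this in three biological replicates.

Do both compounds clearly bring down both measurements? Then use the reporter, with spot checks of its negatives. Does either bring down secretion only? Then you have found the problem, although you haven't explained it. And if C3 never gives modest inhibition, the reporter hasn't passed.

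Without a pass, you need secretion data on every plant compound, because following up hits cannot reveal what you discarded. Pregrow a YopM–β-lactamase fusion strain at 26 °C in low calcium. Expose 25 µl cultures in 384-well plates to 50 µM compound or DMSO for two hours at 37 °C. Spin for five minutes, mix 10 µl each of supernatant and 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes. Draw your threshold from replicate noise, and set aside anything toxic or active against β-lactamase. Since inhibition varies among proteins, examine several on gels, and pursue the compounds that hold up there.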